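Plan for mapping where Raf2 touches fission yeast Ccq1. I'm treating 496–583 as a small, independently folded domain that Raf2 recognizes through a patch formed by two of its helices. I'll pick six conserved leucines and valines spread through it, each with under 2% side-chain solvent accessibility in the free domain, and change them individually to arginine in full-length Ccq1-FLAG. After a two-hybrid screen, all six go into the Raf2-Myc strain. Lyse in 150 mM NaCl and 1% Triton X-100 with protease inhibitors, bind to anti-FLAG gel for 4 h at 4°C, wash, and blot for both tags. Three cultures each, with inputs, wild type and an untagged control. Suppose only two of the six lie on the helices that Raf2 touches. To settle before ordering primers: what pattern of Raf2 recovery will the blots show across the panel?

The pattern depends on whether each substitution acts locally or unfolds the domain. With under 2% side-chain accessibility, all six residues belong to the hydrophobic core. Even the two on the binding helices point inward and are unlikely to touch Raf2. Burying an arginine in place of leucine or valine typically costs several kcal/mol, roughly the entire stability of an 88-residue domain. Because Raf2 recognizes a patch assembled from two helices, disrupting the core anywhere should destroy that patch. A position near a helix end might let the arginine reach solvent, but that would be an exception.

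The controls will not expose this. The rest of Ccq1 can remain folded, so FLAG inputs and recovery may look normal. The two-hybrid screen depends on the same fold and should simply agree with the blots.

To map the contact, order substitutions at conserved, exposed positions on each helix, with some on the opposite face as controls. Keep one core mutant as an unfolding control, and check informative mutants in the isolated domain by circular dichroism or thermal melting.

With the current panel, expect Raf2-Myc to come down with wild type and fall to or near the untagged background for most, and probably all, of the six mutants, including the four away from the binding helices. That would show that Raf2 needs the folded domain, without locating where it binds.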